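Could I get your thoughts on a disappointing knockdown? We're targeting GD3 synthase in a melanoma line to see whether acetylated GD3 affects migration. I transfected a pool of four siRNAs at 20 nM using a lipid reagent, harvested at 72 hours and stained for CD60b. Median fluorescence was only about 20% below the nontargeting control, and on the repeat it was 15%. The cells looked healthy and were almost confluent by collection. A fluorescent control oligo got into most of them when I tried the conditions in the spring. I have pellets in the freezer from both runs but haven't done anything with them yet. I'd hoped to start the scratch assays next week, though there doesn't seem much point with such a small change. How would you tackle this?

Start with the frozen pellets and run qPCR for ST8SIA1 against the nontargeting controls. That tells you whether the knockdown failed or the lipid hasn't followed yet.

My first suspect is weak knockdown, since fluorescent oligo can look convincing while trapped in endosomes. If the transcript is down by less than about 70%, reverse transfect with two or three lipid doses, include a validated positive control siRNA, and test the four duplexes individually at 10 to 30 nM. Check RNA at 48 hours. If only the positive control works, change the siRNAs.

If the transcript is well down, 72 hours was probably too early. Existing ganglioside must turn over or be diluted by division, which slows near confluence. Seed more sparsely, retransfect on day three, and stain on days five and seven for both CD60b and GD3, using R24 for the latter. If GD3 falls but CD60b persists, check by TLC overlay or LC-MS, as the acetylated pool may last longer or the epitope may be on protein. If neither falls, move to CRISPR knockout.

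I'd postpone the knockdown scratches and use next week to settle seeding density and low-serum conditions. Bear in mind that this knockdown removes GD3 too, so attributing a migration effect to acetylation will need a 9-O-acetylesterase or CASD1 knockout comparison.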